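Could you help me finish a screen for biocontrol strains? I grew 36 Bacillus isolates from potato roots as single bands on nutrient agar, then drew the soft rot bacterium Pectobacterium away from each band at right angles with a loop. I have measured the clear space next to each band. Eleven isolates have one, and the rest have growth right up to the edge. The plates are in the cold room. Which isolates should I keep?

Read every Pectobacterium streak to its far end before dropping anything. Bacteria can grow beside an antagonist yet be suppressed farther away, so your zeros may hide active strains. This paradoxical pattern occurs with Streptomyces against Klebsiella pneumoniae on ISP7. I cannot say how often it affects Bacillus, so check directly.

Because a loop deposits fewer cells as it travels, distant thinning on your stored plates will be ambiguous. Repeat the zeros using a swab and a 0.5 McFarland suspension, making long streaks about 2 cm apart with their ends marked. Include replicate plates of the same agar batch without Bacillus, which must grow uniformly.

Measuring from the band, note where absent growth and impaired growth begin and end. Count only thinning beyond the variation among controls. Subtract start from end, and sum the two categories separately.

Keep your eleven, plus any isolate with distant inhibition. Retest the latter with fresh inoculum swabbed toward the band, since a real zone should stay put. Only a streak that resembles its control throughout counts as negative on this medium.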